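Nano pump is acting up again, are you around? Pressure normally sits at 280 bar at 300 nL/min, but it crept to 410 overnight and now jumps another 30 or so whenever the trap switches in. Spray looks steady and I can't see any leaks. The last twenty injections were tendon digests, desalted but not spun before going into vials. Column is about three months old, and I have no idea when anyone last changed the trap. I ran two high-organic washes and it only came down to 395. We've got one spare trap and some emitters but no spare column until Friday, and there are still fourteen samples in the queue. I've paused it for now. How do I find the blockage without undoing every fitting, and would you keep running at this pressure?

Keep it paused. The pressure is high even with the trap out, so the main restriction is probably tendon debris at the column inlet or in the line feeding it. An extra 30 bar from the trap may be normal, so compare it with an older run.

Keep the trap out, use 300 nL/min at starting composition, and turn off the voltage and depressurize before opening each fitting.

1. Remove the emitter, if it's separate. If pressure returns to about 280, replace it, though steady spray makes this less likely.
2. Disconnect the column inlet. Pressure should fall to a few tens of bar at most. If it stays high, work back toward the pump and replace the line or filter whose removal drops it.
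3. If it's the column, trim a few millimeters from the inlet, but only on a fritless capillary inlet. Otherwise, backflush to waste at low flow if the manufacturer allows it. More organic won't dissolve particles.

Fit the spare trap after flushing the lines, since the old one saw the same debris. Spin all fourteen samples at 16,000 g for ten minutes and transfer the supernatants to fresh vials.

I'd resume, even near 395, if pressure holds through a blank and a QC, retention and peak shapes look normal, and the gradient maximum stays below about 80% of your lowest component rating. Otherwise, freeze the samples until Friday.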